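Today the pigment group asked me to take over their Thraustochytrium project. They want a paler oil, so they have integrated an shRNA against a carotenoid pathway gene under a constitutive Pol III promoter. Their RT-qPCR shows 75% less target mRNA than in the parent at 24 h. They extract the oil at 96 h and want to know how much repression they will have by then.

My concern is the three days between their sample and their harvest. In the related Schizochytrium, shRNA silencing wears off during a run even when the promoter's native transcript holds level. One possible explanation is that it lacks RNA-dependent RNA polymerase (RdRP), the enzyme that amplifies silencing. I therefore cannot promise 75%.

I will start by searching this strain's genome and construction records for an RdRP. If there is neither a native nor an added one, I will plan for weaker repression at extraction.

Can I put a number on that? In Schizochytrium, I would borrow the roughly 20% regained at 96 h with added RdRP as a provisional discount. That would give 0.75 − 0.20 = 0.55, or 0.75/1.2 ≈ 0.63 if the gain is relative. But that guide is thinly supported even there, and I should not export it to another species without a time course. For now, my answer is "probably below 75%, amount unknown".

The essential job is thus to measure. I will grow three independent transformants beside the parent and collect RNA at 24, 60 and 96 h. At each time, I will divide the transformant's normalised target level by the parent's and subtract the ratio from one. Retesting successive passages at 24 h would not help, since those cultures would all be young.

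While they grow, I will ask how little knockdown the group can tolerate. Their pigment calculations should allow the enzyme to recover, with several values below 75% tried as scenarios. Any decision that flips must wait for the late samples.

If they need repression all the way to extraction, I will run their cassette with and without an added RdRP from start to finish. To deepen it, I will pair several promoter strengths with several target sites, expecting promoters to matter more, and pick the winner during oil accumulation.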